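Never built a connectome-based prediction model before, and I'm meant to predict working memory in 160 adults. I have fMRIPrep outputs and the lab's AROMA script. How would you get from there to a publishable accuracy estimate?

I'd use standard connectome-based predictive modelling with repeated cross-validation, following Shen and colleagues (2017, Nature Protocols). Fix your choices before seeing any accuracy.

1. Choose one working memory score and set exclusions, such as mean framewise displacement above 0.2 mm.
2. Run non-aggressive AROMA, then regress white matter, CSF and global signals together with high-pass filtering. Check the script's inputs, since fMRIPrep dropped built-in AROMA in version 23.1.
3. Build Fisher-transformed correlation matrices using the Shen 268 atlas.
4. Use ten folds, repeated 100 times, keeping relatives together.
5. Within each training set only, select edges associated with memory at p < 0.01, controlling for age, sex and motion. Sum positive and negative edges separately, fit a linear model and predict the held-out people.
6. Report correlation, mean absolute error and prediction R², averaged across repeats.
7. Repeat steps 2 to 6 about ten times with different recorded ICA seeds and the same folds, checking that the components differ. Report the mean accuracy and range. AROMA's ICA starts randomly, so accuracy can shift between runs, which cross-validation alone won't reveal.
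8. Test significance by rerunning the whole prediction procedure on 1,000 shuffles of the scores.
9. Check that connectivity improves on a model using only age, sex and motion.

A correlation of 0.2 to 0.35 would be respectable, with uncertainty of at least ±0.15 at this sample size. Above 0.6, look for leakage, especially edge selection on the full sample.

Ridge regression with nested tuning often predicts slightly better and makes a good prespecified comparison. Validation in an independent dataset would strengthen the paper most.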